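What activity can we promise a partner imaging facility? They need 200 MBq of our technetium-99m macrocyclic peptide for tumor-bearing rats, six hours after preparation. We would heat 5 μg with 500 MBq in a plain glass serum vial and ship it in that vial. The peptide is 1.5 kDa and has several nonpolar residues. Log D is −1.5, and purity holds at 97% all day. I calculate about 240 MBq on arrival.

Reformulate in silanized glass with modestly more peptide, and promise only what you can withdraw after a mock shipment. Your present vial could read 250 MBq on arrival and release less than 50. Nonpolar residues can leave over four fifths of a microgram-scale preparation on the glass, even with a negative log D and clean chromatograms.

Prepare silanized vials containing 5, 15 and 30 μg, plus a plain control. Use the real volume, heating and six-hour wait, then assay the removed solution and each empty vial. Recovery is decay-corrected removed activity divided by initial activity. Measure it repeatedly, because neither the loss nor the improvement is well quantified.

The activity to load is 200/(recovery × 0.97 × 0.5). If recovery were 0.6, you would need about 690 MBq. With 15 μg, or 10 nmol, that is 69 GBq/μmol at preparation.

Have your partners check biodistribution at the resulting peptide dose before anyone strips out unlabeled peptide. Tumor uptake can fall with too little carrier as well as too much.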